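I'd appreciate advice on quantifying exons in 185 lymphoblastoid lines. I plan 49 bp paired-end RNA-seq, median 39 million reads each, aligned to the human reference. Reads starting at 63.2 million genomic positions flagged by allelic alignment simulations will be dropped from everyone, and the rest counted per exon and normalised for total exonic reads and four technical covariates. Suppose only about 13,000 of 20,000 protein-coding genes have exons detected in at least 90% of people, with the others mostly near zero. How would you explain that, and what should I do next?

A gene can first drop out in the cell itself. Lymphoblastoid lines are a single B-cell-derived type, and thousands of genes, including olfactory receptors and many neuronal, testis and liver genes, are essentially silent in them. Roughly 12,000–14,000 consistently detected protein-coding genes is a normal complement.

Extraction, library preparation and alignment then lose some transcripts, notably reads spanning junctions or matching close paralogues. These losses lower particular counts but rarely erase every exon of a gene. If roughly 20 million reads per person reach exons, a gene contributing one per million still receives about 20, so depth limits only the faintest genes.

The positional filter could remove more, and 63.2 million positions sounds large. However, that is about 2% of the genome. Even if exons lost 10–20% of their start positions, those 20 reads would become 16–18. Pushing thousands of expressed genes to near zero would require almost complete masking of each, which is plausible only for a small number of highly polymorphic or duplicated genes. Because the same positions are dropped in everyone, the remaining counts stay comparable between people. Normalisation then rescales or adjusts those counts, and should not affect detection judged on raw reads.

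The missing 7,000 or so genes are therefore best explained by ordinary cell-type-specific expression, with a marginal group failing the 90% rule. Proceed with the roughly 13,000 genes, keeping the exons that meet that rule. Comparing counts before and after filtering will cheaply identify the few heavily masked loci, such as HLA genes, but neither deeper sequencing nor a looser filter is needed.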